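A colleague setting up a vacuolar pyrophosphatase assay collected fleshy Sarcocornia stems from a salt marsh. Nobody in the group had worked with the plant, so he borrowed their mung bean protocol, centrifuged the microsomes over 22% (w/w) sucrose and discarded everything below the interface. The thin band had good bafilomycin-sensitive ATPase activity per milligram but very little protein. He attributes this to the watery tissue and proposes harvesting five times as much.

A larger harvest is premature, because he has not measured what he threw away. Activity per milligram can be excellent in a band containing only a small part of the tonoplast. In the related Salicornia bigelovii, shoot tonoplast sits at approximately 1.11–1.13 g/mL, dense enough to pass through his 1.09 g/mL cushion. That estimate comes from a single species and may not hold for Sarcocornia, so he should locate the membrane himself.

1. Measure the osmolality of the stem sap and match the grinding buffer to it with sucrose. Fix the EDTA and magnesium concentrations for all runs.
2. Resuspend the microsomes in a medium lighter than 20% sucrose and apply them to a continuous 20–45% gradient. Centrifuge at 4°C and 100,000 × g for about 14 hours.
3. Divide the gradient into twelve equal fractions and obtain the weight percent sucrose, w, by refractometry. Density at 20°C is approximately 0.998 + 0.0038w + 0.000017w² g/mL.
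4. Assay bafilomycin-sensitive ATPase for tonoplast, vanadate-sensitive ATPase for plasma membrane and chlorophyll for thylakoids throughout, including any pellet.
5. Multiply tonoplast activity per milliliter by fraction volume and express it as a percentage of the total. Read this alongside activity per milligram.
6. Choose one sucrose layer just lighter than the main peak and one just denser, and collect their interface in routine preparations. Check it for mitochondria and endoplasmic reticulum, which deeper cuts are more likely to include.

If an overnight run is impossible, he can try 23% over 33% sucrose for two to three hours at 100,000 × g and take the band between them. Those steps are untested, so he must also save and assay the upper band and pellet. He can size the next harvest once he knows where the activity goes.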